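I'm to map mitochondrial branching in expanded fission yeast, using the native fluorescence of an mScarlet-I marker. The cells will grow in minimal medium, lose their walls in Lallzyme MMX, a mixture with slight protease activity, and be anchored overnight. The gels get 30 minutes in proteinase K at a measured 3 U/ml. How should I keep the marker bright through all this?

The obvious question is whether the fluorophore can survive expansion at all, but this is mScarlet-I, which does.

I'm more interested in the fact that protein gets cut twice, once incidentally and once on purpose, and that the deliberate treatment is very light. When a step has no margin, it can depend on help from an earlier reagent's side reaction. Tidy that reaction away and the work goes unfinished.

So adding PMSF to the Lallzyme, to spare my marker, would probably withdraw some of the homogenization that this little proteinase K needs. I'd get distorted or underexpanded cells, and branches that remained unresolved would be scored as single tubules. The explanation is only inferred, but I'll budget the two digestions as one dose.

I'll leave Lallzyme's protease active, at 100 mg/ml for two hours at 30°C, and save fluorescence elsewhere. No detergent goes in before wall digestion, since without Triton that step costs little signal. The gel gets 0.05% fresh glutathione to scavenge radicals. Before tracing anything, I'll confirm that cell width and nuclear diameter have both grown about fivefold.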